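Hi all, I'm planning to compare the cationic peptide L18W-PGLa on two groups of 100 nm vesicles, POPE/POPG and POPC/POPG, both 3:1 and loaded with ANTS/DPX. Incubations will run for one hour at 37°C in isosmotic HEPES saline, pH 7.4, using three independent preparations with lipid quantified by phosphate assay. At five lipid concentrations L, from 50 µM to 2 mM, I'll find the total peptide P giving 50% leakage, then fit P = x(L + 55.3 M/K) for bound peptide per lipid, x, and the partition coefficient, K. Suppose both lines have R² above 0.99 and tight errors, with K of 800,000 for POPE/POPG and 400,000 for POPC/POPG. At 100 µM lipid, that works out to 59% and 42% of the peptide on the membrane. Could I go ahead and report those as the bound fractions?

The arithmetic holds. The term 55.3 M/K is about 69 µM for POPE/POPG and 138 µM for POPC/POPG, so L/(L + 55.3 M/K) gives 59% and 42% at 100 µM lipid.

Inferring binding from leakage might seem too indirect, but the fit is a mass balance. If 50% leakage requires a fixed membrane loading, the slope is that loading and the intercept is the free peptide concentration. The two compositions need not be equally easy to permeabilize, since each has its own x. Both are fluid at 37°C, osmotic stress is controlled, and the lipid range brackets both 69 and 138 µM. A high R² alone could conceal a poor intercept, but the errors are tight.

The harder question is whether equal leakage really means equal loading across a fortyfold range of lipid. A cationic peptide neutralizes these anionic vesicles, and weakly hydrated, negatively curved PE makes membranes particularly prone to adhesion and fusion. Some dye could therefore escape through vesicle contacts, which become more frequent as lipid concentration rises. Leakage at one hour is also a kinetic endpoint. If dilute samples need more bound peptide per lipid to reach it, that extra peptide is absorbed into the intercept and counted as free. A smooth drift of this kind could leave the line nearly straight and reproduce across all three preparations. This is a risk rather than an established fault, but it could affect the two compositions unequally, and the fit cannot exclude it.

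Even without it, electrostatic attraction weakens as peptide accumulates, so each K applies only at its own 50% leakage dose.

The percentages should therefore be reported only as apparent, leakage-derived estimates at those doses. Before calling them bound fractions, measure binding at 100 µM lipid and the same peptide doses using the peptide's tryptophan fluorescence, corrected for scattering. Confidence is high that this distinction is needed, although the direct values may turn out to agree.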